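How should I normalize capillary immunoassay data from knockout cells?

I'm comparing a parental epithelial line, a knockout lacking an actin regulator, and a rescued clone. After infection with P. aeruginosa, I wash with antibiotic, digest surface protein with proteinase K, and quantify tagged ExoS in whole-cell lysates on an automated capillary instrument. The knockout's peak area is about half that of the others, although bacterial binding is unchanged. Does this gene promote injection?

The usual first move is to normalize peak area to total protein and cell-associated CFU. Neither tells you where the bacteria were. Proteinase K spares injected ExoS, but also ExoS contained in or secreted by internalized bacteria, and your instrument adds these together just as a blot would. Cells with identical binding can differ severalfold in uptake, even with a mostly extracellular organism. Your knockout might simply engulf fewer bacteria.

Here is how to check.

1. Grow all three lines on imaging slides. Match the assay's medium, inoculum, and infection time, and include an earlier sample before rounding.

2. With membranes intact, mark exposed bacteria using a surface antibody. Then fix, permeabilize, and mark every bacterium with a different fluorophore. Those missing the first mark were inside. Include stains for actin and the ExoS tag.

3. Keep separate inside and outside tallies for around 150 cells per condition, drawn from independent infections. Look for tag accumulating near internal bacteria, a hint that they are secreting.

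4. Express peak area, internal bacteria per cell, and external bacteria per cell relative to the parent. If peak area and internal counts fall together in the knockout and recover together on rescue, suspect uptake. Using external counts as a denominator does not subtract internally derived ExoS.

5. Collect both measurements anew for every strain or treatment, since ExoS itself changes entry. Plot peak area against uptake and ask whether conditions with equal uptake give equal peaks.

6. Examine the RalA mobility shift on a conventional blot. Disagreement with peak area warns that you may be measuring effector that never reached its targets.

With comparable or negligible uptake, reduced injection is a fair reading. If the peaks follow uptake, say that the knockout has less cell-associated ExoS and less internalization. Evidence for this relationship is narrow and correlative, so rely on your own plot. Even that cannot exclude a simultaneous injection defect or reveal how much ExoS remains within bacteria.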